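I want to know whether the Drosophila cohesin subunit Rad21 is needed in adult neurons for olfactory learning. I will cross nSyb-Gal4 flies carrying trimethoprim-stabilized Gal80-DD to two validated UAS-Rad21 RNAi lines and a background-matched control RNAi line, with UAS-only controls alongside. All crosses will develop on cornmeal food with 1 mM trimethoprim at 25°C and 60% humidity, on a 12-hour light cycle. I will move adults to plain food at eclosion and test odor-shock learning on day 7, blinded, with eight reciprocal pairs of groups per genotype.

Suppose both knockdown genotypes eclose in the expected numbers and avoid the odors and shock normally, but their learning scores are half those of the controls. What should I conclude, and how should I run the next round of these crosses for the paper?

Halved learning with two validated hairpins would make an off-target effect unlikely, and the UAS-only controls cover the insertions. Normal odor and shock avoidance argues against a simple sensory or motor failure. Expected numbers at eclosion also mean I am probably not testing a few lightly affected escapers. So I could reasonably conclude that neuronal Rad21 knockdown impairs learning. Whether it does so in adults depends on when Gal80 stopped working.

I have been treating eclosion as the moment trimethoprim is withdrawn, but the animals stop eating as wandering larvae. They then spend four or five days on whatever drug they carry. If that runs low, Gal80-DD is degraded and nSyb-Gal4 can drive RNAi during metamorphosis. Carryover might be sufficient, but nothing in this design shows it.

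The neurons I test on day 7 also have different histories. Mushroom body gamma neurons persist from the larva and must prune and regrow their axons in the pupa, while the alpha/beta neurons are largely born then. Cohesin supports transcription in postmitotic cells, including the ecdysone response that drives pruning. A fly could therefore emerge on time, smell and avoid shock normally, and still have a miswired learning circuit. Counting healthy adults would never reveal that, and both hairpins would share the problem.

Keeping siblings on trimethoprim as adults would help, since normal learning would show that adult withdrawal matters. But if they learned poorly, I could not separate pupal damage from inadequate repression by the drug in adults, and I would have spent a round without fixing either. Temperature reaches a pupa whether it feeds or not.

I will hold back the adult claim, because I think the developmental risk is substantial, and repeat the crosses with nSyb-Gal4 and tub-Gal80ts. All genotypes will develop at 18°C and move to 29°C a couple of days after eclosion for a week of knockdown. I will keep unshifted siblings of every genotype, and stain for Rad21 in pupal brains and in adults after the shift. If the protein is intact in pupae, and both it and learning fall only in shifted knockdown flies, I will be confident in reporting an adult requirement.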